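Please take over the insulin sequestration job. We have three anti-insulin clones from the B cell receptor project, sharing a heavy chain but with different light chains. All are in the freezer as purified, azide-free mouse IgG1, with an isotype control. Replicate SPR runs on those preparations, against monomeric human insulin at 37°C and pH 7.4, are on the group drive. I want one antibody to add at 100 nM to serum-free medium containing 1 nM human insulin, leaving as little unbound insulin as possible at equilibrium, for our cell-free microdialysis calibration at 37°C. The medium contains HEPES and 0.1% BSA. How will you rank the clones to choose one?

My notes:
The quantity to minimise is free insulin at equilibrium. IgG at 100 nM supplies 200 nM sites against 1 nM ligand, so binding barely depletes them, and the unbound fraction is approximately KD divided by the sum of KD and 200 nM. For illustration, a KD of 1 nM leaves 0.5% free, and 20 nM leaves about 9%. Tighter binding keeps lowering the residue even when nearly everything is bound. Off-rate alone would be the wrong ranking, since different light chains can change the on-rate too.

Do the SPR values transfer to this medium? They were measured on these preparations, with human insulin, at the working temperature and physiological pH. Insulin dimers and hexamers need far higher concentrations than 1 nM, so the monomer is the relevant species. Each antibody arm will bind its own insulin molecule, leaving no avidity bonus to reorder the clones in solution.

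Could the medium compete? BSA at 0.1% is about 15 µM, but it is not a significant insulin carrier, and nothing here suggests these antibodies recognise it. Its main effect will be to reduce losses to plastic and tubing. There is no serum to contribute bovine insulin, and there are no cells to degrade the hormone or take up complexes. Some inactive antibody would also matter little: losing a fifth of the sites raises free insulin by about a quarter, enough only to swap close contenders.

The probe should not change the choice either. A membrane that passes 5.8 kDa insulin and retains 150 kDa IgG treats all three clones alike. Sampling may draw a little insulin off the complexes nearby, but the request concerns the equilibrium concentration in the bulk medium.

I will rank by mean KD from the existing replicate runs and take the lowest, reporting its predicted free insulin alongside. If the best two overlap within replicate scatter, either will serve. I am confident the data on the drive settle this without further bench work.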